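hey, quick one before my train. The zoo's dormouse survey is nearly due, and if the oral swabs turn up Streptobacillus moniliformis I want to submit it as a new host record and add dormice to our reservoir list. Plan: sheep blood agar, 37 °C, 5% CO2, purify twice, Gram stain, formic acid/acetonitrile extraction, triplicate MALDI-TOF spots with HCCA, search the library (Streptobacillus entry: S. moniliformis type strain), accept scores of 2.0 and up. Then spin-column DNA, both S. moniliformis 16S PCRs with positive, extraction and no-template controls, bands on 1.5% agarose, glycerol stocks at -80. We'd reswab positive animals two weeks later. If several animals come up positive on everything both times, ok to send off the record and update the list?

What I need to compare is how different Streptobacillus species are and how small a difference your tests can see. Relatives such as S. notomytis, S. ratti and S. felis differ from S. moniliformis by very roughly one to three percent in 16S. Across forty or so primer bases, that averages about one mismatch, which PCR often tolerates. Both assays could therefore give the expected band from a relative, and a gel cannot reveal the sequence differences.

Would MALDI-TOF catch that? With only one Streptobacillus entry, there is no competing relative to score higher. Close species share many ribosomal protein peaks, so one might clear 2.0, although others would fall short, and results differ between labs on whether a close relative really passes these tests. This matters especially in dormice, because these bacteria tend to be associated with particular hosts, and a new host is just where I would expect an undescribed species. Reswabbing would simply repeat any misidentification.

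Other worries seem smaller to me. Streptobacillus takes roughly two to three days to form small colonies, while other mouth bacteria grow overnight, but overgrowth would cause missed carriers without undermining your positives. PCR contamination is unlikely to explain purified, living isolates with clean controls. Passing contamination of the mouth also becomes less plausible when several animals are positive two weeks apart.

So I wouldn't send the record or update the list on those results alone. I'm confident they would support Streptobacillus carriage, but the risk of naming the wrong species is substantial. Add one step: send the DNA you already plan to extract, from one isolate per positive animal, for genome sequencing and comparison with the type strains across the genus. If average nucleotide identity to S. moniliformis is above roughly 95 to 96 percent, submit the record and list dormice as carriers and a possible reservoir. If the deadline comes first, report Streptobacillus species with identification pending, and leave the list as it is for now.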